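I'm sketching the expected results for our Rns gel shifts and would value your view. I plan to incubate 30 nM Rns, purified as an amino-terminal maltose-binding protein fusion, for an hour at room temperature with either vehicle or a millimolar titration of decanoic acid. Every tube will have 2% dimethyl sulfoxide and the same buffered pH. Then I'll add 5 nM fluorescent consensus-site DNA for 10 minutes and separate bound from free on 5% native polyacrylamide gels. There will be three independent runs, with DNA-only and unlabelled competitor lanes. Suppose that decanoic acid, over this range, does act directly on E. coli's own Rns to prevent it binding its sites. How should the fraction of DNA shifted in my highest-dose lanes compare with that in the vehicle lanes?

It should be much lower, with the shifted band fading and free DNA building up as the dose rises. I do wonder about the maltose-binding protein, since it's bigger than Rns itself. But to hide the effect, it would have to block fatty acid entry or lock Rns in its active shape while still allowing DNA binding. A tag tethered at the end generally leaves its partner's fold alone, and something as small as decanoic acid should still reach the pocket. You also have an hour's preincubation and roughly a 30,000-fold excess at just 1 mM. So I'd sketch a clear shift with vehicle, and top-dose lanes approaching your DNA-only control.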